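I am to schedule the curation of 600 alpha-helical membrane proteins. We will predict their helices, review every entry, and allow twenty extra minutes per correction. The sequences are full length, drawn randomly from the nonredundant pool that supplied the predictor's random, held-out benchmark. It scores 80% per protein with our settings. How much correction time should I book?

Fragments are the obvious worry, but these sequences are complete. More to the point, I am borrowing a number, and numbers carry the peculiarities of their source. A moisture rule suited to artificial soil, for instance, can leave earthworms too dry in natural soil.

That trouble requires a change of population. Within one family, similar sequences probably repeat a predictor's weakness, and an 80% tool can miscount half of a GPCR collection. Labs' results vary, so for such a job I would test several tools on known members.

My proteins, however, are sampled just as the benchmark was, so its score applies. I expect about 120 corrections, and will book forty hours on top of the routine review.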